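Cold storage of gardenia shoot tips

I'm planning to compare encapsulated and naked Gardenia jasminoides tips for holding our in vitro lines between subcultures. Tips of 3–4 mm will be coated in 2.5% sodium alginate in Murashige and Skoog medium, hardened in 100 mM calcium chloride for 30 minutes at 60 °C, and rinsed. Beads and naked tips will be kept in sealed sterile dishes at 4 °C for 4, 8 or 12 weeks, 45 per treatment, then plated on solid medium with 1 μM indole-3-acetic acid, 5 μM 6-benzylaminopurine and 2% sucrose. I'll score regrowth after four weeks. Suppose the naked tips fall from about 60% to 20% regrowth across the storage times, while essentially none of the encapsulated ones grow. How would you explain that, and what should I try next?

The hardening temperature is the likely cause. Beads a few millimetres across reach bath temperature within a minute or two, and half an hour at 60 °C will denature proteins and destroy membranes in a hydrated shoot tip. Your encapsulated tips were almost certainly dead before storage, whereas the naked tips were never heated and show an ordinary decline in the cold.

The calcium and the coat are much weaker suspects. Thirty minutes in 100 mM calcium chloride with 2.5% alginate is a routine recipe that shoots normally grow out of. A firm bead might delay emergence, but would hardly abolish it.

Alginate gels by calcium cross-linking and needs no heat, so repeat with both solutions cooled to 20–25 °C. Before committing to twelve weeks, plate unstored naked tips, beads hardened at room temperature and a few hardened at 60 °C. I would expect the first two groups to regrow and the last to fail. Then rerun the storage series, because this result cannot tell you whether encapsulation helps at 4 °C.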